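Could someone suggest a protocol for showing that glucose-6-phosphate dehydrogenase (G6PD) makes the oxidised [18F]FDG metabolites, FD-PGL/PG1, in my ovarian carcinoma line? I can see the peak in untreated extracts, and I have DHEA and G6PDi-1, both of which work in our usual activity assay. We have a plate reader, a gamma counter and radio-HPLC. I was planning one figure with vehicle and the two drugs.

Build the figure around knockdowns. Your usual assay presumably uses glucose-6-phosphate, and inhibition there cannot tell you whether FDG products will go up or down. Both drugs can enlarge FD-PGL/PG1, and uptake may double or more, even where G6PD knockdown removes roughly two thirds of the peak. Two inhibitors can thus agree and still mislead you.

1. Knock down G6PD and hexose-6-phosphate dehydrogenase (H6PD) in separate cultures, alongside a non-targeting control. Immunoblot both proteins to set the timing, usually about 72 hours. This step matters most.
2. Assay lysates with glucose-6-phosphate and, separately, FDG-6-phosphate, each with and without inhibitor. Begin with 30 mM substrate and 0.6 mM NADP+, reading at 340 nm. Activity on FDG-6-phosphate may be weak or appear only with DHEA. A flat baseline does not exclude G6PD in cells.
3. Treat further cultures with vehicle, 100 µM DHEA or your working dose of G6PDi-1, an hour before the tracer or together with it.
4. Label all cultures for one hour in 1 g/L glucose, and measure uptake per cell.
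5. Extract in cold 3:1 methanol and buffered saline. Run strong anion-exchange radio-HPLC with a phosphate gradient, identifying peaks against enzymatically prepared standards. Combine lactone and acid, since hydrolysis is spontaneous.
6. Keep peaks at least five times background. Calculate fraction = peak area / summed areas, and estimated amount = fraction × uptake per cell.
7. Name an enzyme only if its knockdown lowers the peak. H6PD knockdown may do very little to it.
8. Examine FDG-1-phosphate, because an accompanying increase suggests wider metabolic changes.

If the drugs raise FD-PGL/PG1, do not conclude that they failed or that native glucose flux increased. Substrate-dependent drug action, extra substrate and slower product removal are all possible.

This advice rests on few replicates, has no confirmation in animals and does not match every lab's experience. Use the parallel drug and knockdown arms to verify it in your line.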